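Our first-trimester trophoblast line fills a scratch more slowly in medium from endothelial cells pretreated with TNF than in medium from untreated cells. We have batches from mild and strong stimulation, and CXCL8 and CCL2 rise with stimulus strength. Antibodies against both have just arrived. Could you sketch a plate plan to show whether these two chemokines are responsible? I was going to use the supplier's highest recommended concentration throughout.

Plan a dose series that trims the chemokines back to normal. These cells probably need baseline CXCL8 and CCL2, so the top concentration could leave wounds open even if the excess caused your effect.

Lay out anti-CXCL8, anti-CCL2 and their combination at zero and five doublings starting from 0.125 µg/mL, shifting the range if potency requires. Repeat that layout in mild, strong and control media. Give each medium isotype wells with equal total IgG, and include serum as a positive control. Strong batches may need more antibody, and their dose may overshoot mild ones.

Using percentage closure, score (A − T)/(C − T), where A is treated medium with antibody, T is treated medium with isotype and C is control medium with isotype. Keep the smallest dose that approaches one without slowing control wells, and retest it with its neighbors on new batches. If controls slow without any rescue, go lower and fill the gaps.

Support for this model is slim, so also check whether graded recombinant chemokines reproduce the slowing in control medium.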